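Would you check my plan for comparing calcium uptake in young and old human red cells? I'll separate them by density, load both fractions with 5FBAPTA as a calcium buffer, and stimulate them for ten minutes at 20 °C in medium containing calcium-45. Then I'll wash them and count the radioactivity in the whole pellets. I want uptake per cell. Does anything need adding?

Your design already covers it. Extra care is needed when these cells are read by fluorine NMR, where a broad peak seen at 37 °C but not at 20 °C holds about a third of the calcium-dependent signal in warm lysates. You are measuring calcium-45, which registers regardless of its binding partner, so neither warming nor another term is required. Correct for quenching, subtract a zero-time blank, and divide by the medium's specific activity and the cell number. Go ahead with both fractions at 20 °C.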